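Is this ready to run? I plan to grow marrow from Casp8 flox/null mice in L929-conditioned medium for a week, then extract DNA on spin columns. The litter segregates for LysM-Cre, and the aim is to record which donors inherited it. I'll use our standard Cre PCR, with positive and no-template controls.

**Best answer:** A week of growth with a harmful deletion can fill a dish with cells that dodged it. Here, one excision may kill early progenitors, leaving macrophages that retain caspase-8. People who need deleted cells can get them, without blocking necroptosis, from flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF. Reports conflict, so check deletion if that ever becomes your aim.

For selection to mislead you, though, the winners must differ from the losers in what you measure. Every cell from a Cre-positive donor carries Cre, whether or not it excised Casp8. Even a complete takeover would give the same band. Go ahead with your medium and PCR as planned.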